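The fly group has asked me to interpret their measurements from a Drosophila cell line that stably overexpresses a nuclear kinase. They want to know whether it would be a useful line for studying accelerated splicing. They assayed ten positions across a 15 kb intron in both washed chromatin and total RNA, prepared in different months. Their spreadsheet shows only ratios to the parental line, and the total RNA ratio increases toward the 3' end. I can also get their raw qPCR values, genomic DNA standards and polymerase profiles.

I need the raw values first, because that increase could mean either faster or slower splicing. Using the standards, I will reconstruct the parental total RNA profile. Growing transcripts weight it toward the 5' end, while excised lariats degraded 5' to 3' weight it the other way.

If the profile descends, degradation outruns elongation. Their rising ratio then points to slower splicing, which adds signal evenly and so lifts the weak 3' end proportionally most. Only an ascending profile would support faster processing. Long mammalian introns generally descend, but I should check in flies. Slower elongation would give a falling ratio, and initiation alone a flat one.

Nor can I let chromatin settle it. It may hold enough slowly decaying lariats to cancel the gradient and make a splicing change look like initiation. I will describe both preparations with:

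S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Position x runs along length L, F is productive initiation, and ks is processing rate. Elongation speed v and lariat degradation speed kd share units. The lariat fraction f is 1 for total RNA and unknown for chromatin.

Their polymerase data will constrain v, since termination-window counts divided by gene-body counts scale with speed if termination dwell time is unchanged. I will then fit both sets of ratios simultaneously, using replicate errors, for the ks change and an f common to both lines. The preparations were months apart, so each gets its own F change. I need to see whether the posteriors hold up under different reasonable baseline rates.

Support for retention is slim, so I will also predict chromatin from the total RNA fit alone with f = 0. An expected decline that never appears would favor retention. I will request spliced/unspliced ratios and half-lives in both lines, since that ratio is splicing rate over mRNA decay rate.

Before replying, I will check steady growth, look for termination inside the intron, and test whether slower lariat degradation reproduces the rise. Any fold change I give them will be rough.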